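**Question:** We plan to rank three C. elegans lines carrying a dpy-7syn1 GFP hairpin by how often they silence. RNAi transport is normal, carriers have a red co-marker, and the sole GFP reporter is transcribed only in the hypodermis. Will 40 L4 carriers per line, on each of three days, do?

**Best answer:** You are making a mobile silencer beside another tissue, and such signals don't always act next door. A dpy-7 hairpin, apparently using your variant, can silence hypodermal GFP while seam GFP stays bright. Reports of spread are mixed, so anyone scoring both tissues should check a reporter in each. Otherwise, surviving seam signal could make a good line look poor, however many worms were counted.

That error needs a target in the seam, and you have none. Your ranking will be the same whether silencing spreads or not.

Your schedule should reveal large differences. Set the exposure on non-carrier siblings, score each carrier's signal as absent, reduced or unchanged, and compare the lines with days as replicates.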